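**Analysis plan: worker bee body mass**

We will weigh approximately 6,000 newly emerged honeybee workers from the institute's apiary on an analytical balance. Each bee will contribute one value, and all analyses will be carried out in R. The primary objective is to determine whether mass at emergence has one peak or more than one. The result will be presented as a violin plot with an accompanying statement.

A quick reading of default `vioplot` could misreport two weight classes as one, because it renders equal Gaussian groups about 2.5 within-group standard deviations apart as a lone bulge, even in large samples. We will therefore submit unrounded masses to Hartigan's dip test (`diptest::dip.test`) and prepare the figure with `ggplot2::geom_violin`. If p is below 0.05 and that figure has multiple clear peaks, we will declare multimodality and identify both functions. If neither criterion is met, our stated finding will be "no evidence of multimodality".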